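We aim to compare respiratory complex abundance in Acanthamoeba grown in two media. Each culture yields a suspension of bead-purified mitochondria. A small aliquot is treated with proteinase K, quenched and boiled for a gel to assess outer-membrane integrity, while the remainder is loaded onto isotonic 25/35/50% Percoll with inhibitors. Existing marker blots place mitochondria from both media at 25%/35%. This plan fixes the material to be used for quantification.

The collection point would need revisiting if the organelles entering the gradient had been exposed to protease. Such mitochondria can settle at 35%/50% while still intact, apparently because they shed buoyant pieces of other organelles. In this design, the only digested material ends up on a gel. Everything loaded onto Percoll is untreated, and carrying microbeads does not send it to a different step.

Quantification will accordingly use the established 25%/35% fraction. Gradients will run for one hour at 4 °C and approximately 42,000 g in a swinging-bucket rotor. From each we will draw a band of about 2 mL, add 12 mL of isotonic buffer, and sediment the mitochondria for 10 minutes at 15,000 g. No additional gradient is needed.

The digested aliquot will serve solely as a quality check, with retention of an intermembrane-space protein required for inclusion. Respiratory subunit signals will be normalised to total protein in the recovered fraction and compared between media, with each independent culture counted as one replicate.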